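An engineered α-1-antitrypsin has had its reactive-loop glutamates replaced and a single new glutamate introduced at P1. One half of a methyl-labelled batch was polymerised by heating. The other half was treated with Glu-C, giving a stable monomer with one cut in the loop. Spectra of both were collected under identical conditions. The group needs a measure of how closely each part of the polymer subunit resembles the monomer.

The measure can be built from how each sample forms. Cleavage frees the loop segment preceding the cut, and that segment enters sheet A. For either nucleus, we can therefore write:

δ(monomer) = δ(fully inserted) + e,

where e is the effect of any missing strand residues. Likewise:

δ(polymer) = δ(fully inserted) + p,

where p is the change of interest. Subtraction yields p − e.

In wild-type antitrypsin, Glu-C cuts after the P5 glutamate. Four residues are then absent from the strand, and e reaches around 0.3 ppm near the sheet's base. One normally eliminates it by cutting at P1–P1′ with chymotrypsin, despite heavy losses to complex.

This construct's only loop glutamate is at P1, so Glu-C already cuts that bond. Hence e vanishes, and the existing digest is the right reference.

Pair the assigned peaks, scale carbon to the proton range, and evaluate Δδ = √[ΔδH² + (ΔδC/4)²]. Displayed on the structure, values near zero identify shared environments, while larger ones identify local differences worth investigating.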